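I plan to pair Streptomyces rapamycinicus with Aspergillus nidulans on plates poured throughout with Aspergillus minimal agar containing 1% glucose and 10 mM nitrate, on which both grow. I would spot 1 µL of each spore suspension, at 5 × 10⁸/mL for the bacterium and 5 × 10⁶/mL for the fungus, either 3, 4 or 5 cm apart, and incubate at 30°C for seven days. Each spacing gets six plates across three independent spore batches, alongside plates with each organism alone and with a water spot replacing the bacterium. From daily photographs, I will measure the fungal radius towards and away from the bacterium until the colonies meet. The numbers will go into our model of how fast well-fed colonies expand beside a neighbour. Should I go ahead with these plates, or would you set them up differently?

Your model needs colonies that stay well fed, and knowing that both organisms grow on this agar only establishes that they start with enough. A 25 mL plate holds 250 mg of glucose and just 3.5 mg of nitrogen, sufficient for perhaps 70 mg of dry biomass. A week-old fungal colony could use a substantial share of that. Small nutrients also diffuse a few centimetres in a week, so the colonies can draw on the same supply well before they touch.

The question is whether your conclusion depends on keeping their supplies apart. If you meant to attribute slower growth to an antibiotic, it would, because consumption could produce the same asymmetry. Here the quantity you want is simply the expansion rate next to another colony, by whatever means that colony acts. Comparing the two radii with those on your control plates gives exactly that.

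As for being well fed, 1% glucose with 10 mM nitrate supports dense growth of this fungus. The interior of a colony can exhaust its agar while the margin continues at a steady speed, and it is the margin that you photograph. Daily readings will also show any late change of pace. Dense mycelium might obscure a weak induced response such as a colour change, but you are scoring only distance.

Go ahead with the plates as designed, using the same minimal agar throughout and all three spacings. Mark the inoculation points underneath so that every radius is measured from a fixed origin.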